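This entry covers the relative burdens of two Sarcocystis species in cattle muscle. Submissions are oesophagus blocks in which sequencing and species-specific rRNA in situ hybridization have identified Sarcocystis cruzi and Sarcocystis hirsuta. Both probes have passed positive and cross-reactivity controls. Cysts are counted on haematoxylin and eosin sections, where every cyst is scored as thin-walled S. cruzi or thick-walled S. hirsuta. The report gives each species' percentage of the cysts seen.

Use ordinary proportions for these submissions. When counts come from separate species probes, unlabelled parasites can drop out unnoticed, and the sum must be checked against a genus probe on an adjacent section. Here, cysts are found and identified by their walls on a routine stain, so probe sensitivity never enters the count.

1. Outline the muscle to be examined and measure its area, so that densities can be compared between blocks.
2. Scan the whole outline systematically, recording each cyst once. Call the thin-walled count A and the thick-walled count B. Because every cyst falls into one class, A + B is already the observed total.
3. Calculate 100 × A/(A + B) for S. cruzi and 100 × B/(A + B) for S. hirsuta. No genus hybridization is needed, because there are no labelling losses for it to reveal.
4. Give the raw counts and area alongside the percentages, since a share based on few cysts is imprecise.
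5. Describe the result as a share of cyst profiles in section, which is what was counted, and cite the hybridization as confirmation of identity.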